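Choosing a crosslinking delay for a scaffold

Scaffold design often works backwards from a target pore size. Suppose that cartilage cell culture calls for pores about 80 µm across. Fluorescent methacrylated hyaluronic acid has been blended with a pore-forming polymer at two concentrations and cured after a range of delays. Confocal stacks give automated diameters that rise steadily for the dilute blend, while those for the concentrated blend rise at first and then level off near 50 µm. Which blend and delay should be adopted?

The telling feature is that only one curve stalls, and only at long delays. That is when matrix droplets can become caught within pores. Distance-based sizing regards any such droplet as a boundary, and a small one near the centre roughly halves the inscribed sphere. The concentrated blend may therefore already have passed the target. Rethresholding cannot settle this, as the droplets are genuine matrix.

Search the stacks for bright bodies inside pores. Identify fully surrounded ones by 3D connectivity, which spares the struts that slicewise filling would delete. Assign them to the pore phase in a duplicate mask, retaining the original for phase fractions, and size both blends again. Because support for this operation is mainly theoretical, compare it with hand-drawn wall-to-wall diameters from both affected and unaffected samples.

Now read off the delay at which each corrected curve reaches 80 µm. A plateau that persists in sufficiently deep stacks may be real. If the requirement is instead 80 µm of free clearance, and the bodies are fixed in place, use the uncorrected mask.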